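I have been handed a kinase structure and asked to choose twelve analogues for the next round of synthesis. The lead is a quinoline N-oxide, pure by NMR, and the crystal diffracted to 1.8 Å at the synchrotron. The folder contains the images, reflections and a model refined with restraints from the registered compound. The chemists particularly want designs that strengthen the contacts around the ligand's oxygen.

First I must find out which ring atom carries that oxygen in the crystal. It can migrate from nitrogen to carbon, apparently under X-rays, most likely giving the 2-quinolone. The evidence is sparse, but twelve syntheses depend on this. The NMR describes only the stock, and restraints would make either isomer look tidy.

I will remove the ligand and site waters, calculate a simulated-annealing omit map, and orient the ring by its substituents to exclude a flip. In the N-oxide's difference map, a negative peak on oxygen plus a positive peak 1.2–1.4 Å from a neighboring carbon would suggest migration. A negative peak alone would suggest loss.

If migration looks plausible, I will refine both isomers identically, each with its own restraints, and compare local peaks, oxygen B-factors and hydrogen-bond partners. R-free will not decide it.

If the quinolone fits, I will model and deposit it, report both compounds, and keep its oxygen contacts out of my reasoning about the lead's potency. Otherwise I keep the N-oxide, telling the chemists about any ambiguity.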